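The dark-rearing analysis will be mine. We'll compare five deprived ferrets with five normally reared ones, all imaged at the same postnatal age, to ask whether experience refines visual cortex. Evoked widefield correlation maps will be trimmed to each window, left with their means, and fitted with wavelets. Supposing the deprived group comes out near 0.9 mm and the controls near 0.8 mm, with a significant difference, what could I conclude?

People will ask whether one group is simply older, but the ages are matched.

What bothers me is that I'd be comparing two lengths when only one may belong to a real pattern. Fitting routines don't abstain. Given something smooth with a sharp cutoff, they can end up describing the cutoff, and a test between groups won't reveal that.

Modules can emerge without normal visual experience, so 0.9 mm could be real, but suppose my deprived maps turn out to be correlated across the whole window. The trimmed margin would then probably drag the wavelength upward, in exactly the direction supposed. I would announce that experience narrows column spacing, when the deprived maps might show no columns to space.

As it stands, then, I could say only that the fitted values differ, because wavelets can extract a steady, lifelike spacing from a uniform map. To go further, I need ten such maps, one in each animal's own outline, analysed exactly like the data. Within each group I'll test real against uniform, paired by ferret, and report the difference with its confidence interval. If both groups have repeating patches and stand apart from their nulls, I can speak of changed spacing. If the deprived group matches its null, I'll say that its spacing couldn't be established, leaving open whether modules lie beneath the widespread activity.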